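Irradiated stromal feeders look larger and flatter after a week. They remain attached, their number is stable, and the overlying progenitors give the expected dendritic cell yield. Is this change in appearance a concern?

No, this is how irradiated feeders normally look. Irradiation stops division but leaves the cells metabolically active, so they keep growing in size and spread into a flat, senescent shape while still supporting progenitors. A stable number suggests that the arrest worked, and the expected dendritic cell yield is the best evidence that the layer is doing its job. Carry on with the same dose, seeding density and feeding schedule.

Over the next week or two you may also see larger or double nuclei, some granularity and the occasional detached cell. None of these needs action while the layer stays largely intact. The changes that would matter are these:

- Patches of small, crowded cells with rapidly yellowing medium suggest that some feeders have escaped arrest. Check the delivered dose and prepare a fresh batch.
- Widening gaps or lifting edges usually mean that the layer is ageing or being disturbed during feeds. Add warm medium gently down the wall, and move the progenitors onto fresh feeders if much of it is lost.
- Falling dendritic cell yields across several donors point to a shared component. Check the cytokine and serum lots, test for mycoplasma and thaw an earlier passage of stroma.

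At harvest, the enlarged feeders can clog a cytometer and tend to be autofluorescent. Pass the suspension through a 40 to 70 µm strainer and gate on live, human CD45-positive cells so that they stay out of your counts.

It is also worth photographing this layer now and noting its passage number, dose and seeding density. Since you know it performs well, it makes a useful reference for future batches.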